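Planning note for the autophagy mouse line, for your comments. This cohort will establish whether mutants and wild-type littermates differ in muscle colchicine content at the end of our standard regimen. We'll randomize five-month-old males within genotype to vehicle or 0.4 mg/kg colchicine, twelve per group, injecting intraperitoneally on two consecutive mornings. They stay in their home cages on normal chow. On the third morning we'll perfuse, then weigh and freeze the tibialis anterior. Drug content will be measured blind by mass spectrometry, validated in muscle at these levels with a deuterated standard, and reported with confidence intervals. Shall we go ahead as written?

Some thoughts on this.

My first thought is that colchicine blocks autophagic flux, so unequal exposure could masquerade as a genotype difference in autophagy. But exposure is exactly what you are measuring, so that concern supports doing this cohort.

Next I wonder whether enough drug remains a day after the second injection. Colchicine leaves plasma fairly quickly, but it binds tubulin tightly and persists in tissue, and your assay is validated in muscle at these levels. Perfusion removes most of the blood contribution, while the deuterated standard should handle differences in ion suppression between mutant and normal muscle.

The mutants might have smaller muscles, different tubulin content or altered clearance. Dosing by body weight and weighing the tibialis anterior let you separate size from concentration. Differences in binding or clearance would be real causes of different drug content. They would matter for explaining the result, but your question is only whether content differs at the end of this regimen.

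Toxicity seems a small risk with two days at this customary dose, and you are adding no fasting or exercise stress. Littermates of one age and sex, randomization and blind measurement cover the obvious biases. Twelve per group could miss a subtle difference, but the confidence intervals will show how large a difference remains plausible.

I am fairly confident the design answers the question you have set. Go ahead as written.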